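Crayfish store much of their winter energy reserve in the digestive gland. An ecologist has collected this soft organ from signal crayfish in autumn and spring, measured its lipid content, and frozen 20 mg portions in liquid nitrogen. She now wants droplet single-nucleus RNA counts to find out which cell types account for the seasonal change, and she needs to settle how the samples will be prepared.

Each useful profile begins with one intact nucleus in a droplet. Usable yield is therefore the starting number of nuclei multiplied by the fraction released and the fraction recovered undamaged. Detergent can raise the first fraction while lowering the second. When thawing has already accomplished release, as in frozen shrimp hepatopancreas, routine Tween-20 offers little gain and can make the whole preparation unusable.

Crayfish gland may behave likewise, although that is an extrapolation. It follows that her pilot should include a condition with no detergent or lysis incubation. She should thaw a portion directly in 1 mL of ice-cold buffer containing 5 mM Tris-HCl (pH 7.5), 75 mM NaCl, 11 mM MgCl₂, 0.5 mM CaCl₂ and 0.01% BSA. Freed nuclei need only dispersing, so a minute of cutting and a minute of pipetting should suffice. Narrow channels require clean suspensions, so 40 µm and 20 µm filtration follow in that order, before washing.

Staining then shows which fraction limits yield. Blebbed nuclei indicate damage and call for gentler treatment. Only trapped nuclei justify stronger disruption.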